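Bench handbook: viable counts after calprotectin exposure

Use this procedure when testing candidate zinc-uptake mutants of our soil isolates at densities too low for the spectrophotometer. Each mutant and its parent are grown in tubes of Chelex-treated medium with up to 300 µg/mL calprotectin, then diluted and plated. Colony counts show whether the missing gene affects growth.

1. Give the main tubes 25 µM manganese and withhold zinc. Otherwise calprotectin can deprive both strains of manganese, pulling their counts down together and concealing the defect.
2. Confirm the excess. Dose divided by 24 gives micromolar capacity, so 300 µg/mL holds 12.5 µM manganese.
3. Divide counts by those from matching calprotectin-free tubes, to allow for baseline growth differences.
4. Add 25 µM zinc to duplicates, which should close a zinc-dependent gap.
5. Trial each new isolate first, including its manganese tolerance, because success elsewhere has varied.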